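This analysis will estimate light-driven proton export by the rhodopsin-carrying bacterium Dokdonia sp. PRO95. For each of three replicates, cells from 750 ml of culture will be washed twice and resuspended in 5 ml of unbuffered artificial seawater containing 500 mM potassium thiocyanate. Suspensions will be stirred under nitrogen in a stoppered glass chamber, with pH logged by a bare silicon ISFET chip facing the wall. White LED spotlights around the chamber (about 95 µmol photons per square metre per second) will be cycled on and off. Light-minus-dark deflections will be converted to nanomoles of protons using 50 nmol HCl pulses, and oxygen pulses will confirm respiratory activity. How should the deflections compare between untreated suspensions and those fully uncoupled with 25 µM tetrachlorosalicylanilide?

Let's start with what the cells should do. Outward proton pumping acidifies the medium, and thiocyanate crosses the membrane to cancel the voltage that would oppose it. With full uncoupling, protons return as fast as they leave, so the biological deflection should essentially vanish. Could a sodium-pumping rhodopsin drive proton uptake through the uncoupler instead? That needs a membrane voltage, which 500 mM thiocyanate should largely remove, so we expect little from it.

Now let's look at the sensor. We have bare silicon facing the glass, with spotlights shining in. Light generates charge carriers in an ISFET and shifts its output, which the meter reports as a pH change. That shift follows the lamps, so light-minus-dark subtraction keeps it.

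Is it big enough to matter? Our 50 nmol pulse in 5 ml is 10 µM acid. With buffering by the concentrated cells, we might get roughly 0.01 to 0.05 pH unit, or about 0.5 to 3 mV. The illumination is roughly 20 watts per square metre, many times room lighting, and can plausibly shift an unshielded chip by millivolts or more. The dense suspension gives some shade, but a chip facing the wall has little of it in the way. So the artefact could match or exceed our signal. Neither HCl nor oxygen pulses would expose it, because both produce real pH changes without changing the light.

We should therefore expect light-dependent deflections in both suspensions, quite possibly of similar size, with the uncoupler removing only whatever part is true pumping. Converting the raw deflections would give us spurious nanomoles. We should shield the chip or use a light-insensitive glass electrode, then confirm a flat response with medium alone and with killed cells at matched turbidity. An abrupt step at switching points to the sensor, and only the slower, uncoupler-sensitive acidification should count as proton export.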